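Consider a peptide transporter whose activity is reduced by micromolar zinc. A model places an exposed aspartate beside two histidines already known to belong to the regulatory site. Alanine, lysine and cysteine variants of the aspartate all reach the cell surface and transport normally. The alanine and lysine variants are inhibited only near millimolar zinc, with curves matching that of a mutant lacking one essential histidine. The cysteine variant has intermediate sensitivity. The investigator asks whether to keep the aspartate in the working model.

The usual approach is to mutate a predicted ligand and take weakened inhibition as support, and its flaw is that some substitutions weaken inhibition from outside the site. That matters when alanine changes nothing and the claim rests on modest lysine or cysteine shifts. Lysine can act remotely and cysteine can supply a new contact, so such a pattern calls for doubting the model and testing other residues.

Here, however, alanine itself eliminates high-affinity inhibition in a transporter that is otherwise healthy. Its curve matches the histidine control, which identifies the remaining inhibition as background. The ordinary reading therefore applies, and the aspartate should stay in the model as a probable ligand. The lysine and cysteine results are consistent with this conclusion, which does not depend on them.

Report the full titrations with expression and basal activity, and give the high-affinity IC50 and inhibited fraction wherever that component remains. As with any functional assignment, agreement between mutagenesis and structure varies among laboratories, so check the distance to zinc when a metal-bound structure is available.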